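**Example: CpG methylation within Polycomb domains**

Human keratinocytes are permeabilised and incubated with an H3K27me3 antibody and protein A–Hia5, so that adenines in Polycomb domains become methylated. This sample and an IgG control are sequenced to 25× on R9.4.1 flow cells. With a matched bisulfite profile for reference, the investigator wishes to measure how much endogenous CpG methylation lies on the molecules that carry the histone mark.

A quick estimate from Megalodon's all-context model would misclassify CpGs on the very molecules being studied. Added 6mA perturbs the current nearby, and on heavily labelled DNA the model can be little better than guessing. Whether the resulting average is too high or too low is not established.

The essential remedy is to give CpG calling to a hidden Markov model, either Nanopolish or nanoHiMe. Both withstand 6mA, and modelling it explicitly brings almost no further benefit.

Prepare high-accuracy Guppy basecalls and minimap2 alignments, then apply `nanopolish index` and `nanopolish call-methylation`. A log-likelihood ratio at or above 1.5 indicates methylation, one at or below −1.5 indicates its absence, and anything between is discarded. Identify marked molecules separately, using nanoHiMe on windows some 50 bp wide. Adjust its threshold from a stringent 32 by weighing sensitivity against enrichment over IgG within peaks. Combine the calls by read and location.

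Because these recommendations rest on limited testing, examine correlation and signed error against the bisulfite profile both within Polycomb domains and elsewhere.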